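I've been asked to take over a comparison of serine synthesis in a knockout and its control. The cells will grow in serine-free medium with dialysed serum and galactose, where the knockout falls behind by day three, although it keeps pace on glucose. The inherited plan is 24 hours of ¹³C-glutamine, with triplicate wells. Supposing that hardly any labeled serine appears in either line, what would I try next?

Dilution by serine from the medium would be most people's first thought, but this recipe supplies essentially none. I notice instead that the best-connected nutrient has been left out because of what it does over days. Long-term effects needn't disqualify a probe used for minutes, and avoiding it can leave only tracers that barely reach the target.

That is my position with glutamine. It labels 3-phosphoglycerate poorly even after three days, so extending it would risk another false impression that the lines are alike. Labeled galactose isn't an attractive substitute, given its slow entry into glycolysis, though evidence on short galactose pulses is lacking.

I'll keep galactose for growth and use glucose for the measurement. At 72 hours I'll spike concentrated [U-¹³C₆]glucose into the undisturbed medium, having piloted the lowest dose that labels 3-phosphoglycerate well. I'll quench three wells per line at 10 minutes and three at 30, early enough that the established block should still show. If 3-phosphoglycerate is well and equally labeled, I'll read lower M+3 phosphoserine and serine in the knockout as evidence of a block beyond that precursor.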